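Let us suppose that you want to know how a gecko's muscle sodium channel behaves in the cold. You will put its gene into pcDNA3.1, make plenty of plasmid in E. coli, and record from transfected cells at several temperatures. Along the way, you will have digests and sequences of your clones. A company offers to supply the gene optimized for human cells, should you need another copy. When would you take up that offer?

Don't buy it to cure instability. Poison frog NaV1.4 genes in this vector still recombine after routine optimization, yet maximally divergent versions are stable and functional. The reason is unsettled, and the fix is unproven for geckos. So regrow your clones at preparation scale, digest and sequence them, and keep any that stay correct. If they rearrange even in a strain for unstable DNA at 30 °C while a control plasmid holds, change every base you can without altering the protein. Order that, with automatic optimization off, and recheck it before recording.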